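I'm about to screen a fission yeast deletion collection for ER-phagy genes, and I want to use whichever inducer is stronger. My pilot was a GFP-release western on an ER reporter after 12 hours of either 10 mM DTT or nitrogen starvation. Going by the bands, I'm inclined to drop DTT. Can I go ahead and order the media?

Hold the order. DTT can inhibit the vacuolar proteases that liberate GFP, so your western may have the inducers backwards. Evidence for that reversal is sparse, so check directly.

Repeat both treatments, plus an untreated control, in fusion-defective fsc1Δ cells. Using electron microscopy, count autophagosomes that enclose membrane rings in more than 50 cells each. Choose your inducer by double rings per cell, backed by imaging of vacuolar reporter delivery in wild type. Neither requires proteolysis.

For a budding yeast screen, you would image delivery instead, because DTT bypasses autophagosomes there.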